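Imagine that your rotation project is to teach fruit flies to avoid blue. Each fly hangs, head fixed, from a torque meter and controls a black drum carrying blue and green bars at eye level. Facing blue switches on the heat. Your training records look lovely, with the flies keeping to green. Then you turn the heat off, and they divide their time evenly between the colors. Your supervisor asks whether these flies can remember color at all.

Before you answer, raise the bars. Against black, their centers should start about 20° above the equator of the eye. For bars 20° tall, put the lower edge 0.176 drum radii above the eye and the upper edge 0.577 radii above it.

Next, look at each head through a scaled eyepiece, with the clamp oriented as in the rig, and level it. Any upward pitch subtracts from the elevation the fly sees in front. Could you just tip the head down? That can help, but it hardly moves images at the sides.

Why did those lovely records mislead you? A fly can escape heat as it arrives without remembering anything. A discrimination check would also reassure you falsely, because flies tell the bars apart about equally well at heights where memory is good and where it vanishes. We don't know the mechanism.

Your own optimum may differ, so give separate groups elevations from −20° to +30°, 10° apart. Judge them by heat-off preference, which is safe time minus punished time, divided by total time. Then repeat the winner with new animals.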